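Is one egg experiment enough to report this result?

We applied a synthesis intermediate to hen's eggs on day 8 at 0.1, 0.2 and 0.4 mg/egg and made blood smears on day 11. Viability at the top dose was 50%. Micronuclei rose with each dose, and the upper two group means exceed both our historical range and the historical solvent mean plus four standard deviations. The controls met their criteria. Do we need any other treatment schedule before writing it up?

No, you can report it as positive. The schedule becomes a concern when strong toxicity holds the dose under 1 mg/egg and micronuclei fail to increase. Embryos may then be dying before an effective dose is reached, which calls for a single day-9 application with fresh range-finding.

Your doses are low, but your micronuclei did increase, dose-dependently and beyond the historical range, in a valid run. Enough compound evidently reached the cells. Many genotoxins show up below 1 mg/egg after day-8 treatment, and a clear positive needs no retest.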